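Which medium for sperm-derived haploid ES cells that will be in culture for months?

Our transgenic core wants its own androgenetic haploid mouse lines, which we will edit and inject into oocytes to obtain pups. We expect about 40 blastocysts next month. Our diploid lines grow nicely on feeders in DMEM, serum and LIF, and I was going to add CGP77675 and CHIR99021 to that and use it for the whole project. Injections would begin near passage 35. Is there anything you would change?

Best answer: Your medium is right for the outgrowth and the first one or two passages. After that, take out the serum and keep the inhibitors and LIF.

To stand in for sperm, these cells need paternal methylation at the H19 and IG differentially methylated regions (DMRs). Your inhibitor pair, called a2i, avoids the MEK inhibition that strips those marks in 2i. With continued serum, though, methylation still slips away, so a line that looks excellent early can give few pups by the time you need it. You cannot simply skip serum, because the outgrowths then fail to passage, and serum/LIF without inhibitors gives fewer lines.

1. Put 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin in both media. Use fibroblast feeders at all times.
2. Remove the zonae and plate the blastocysts in DMEM containing 15% fetal bovine serum plus standard nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol.
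3. At passage one or two, change for good to serum-free 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX.
4. Enrich the haploid cells by regular sorting.
5. Bisulfite sequence both DMRs at early and late passages. A global methylation assay can look normal when the imprints are gone.
6. Test each edited clone again and inject those highly methylated at both DMRs. Even good lines are mixtures, and sibling clones can differ severalfold in birth rate.
7. Deliver by caesarean section, since natural birth hides the growth-retarded pups that signal imprint loss.

Passage 35 is no obstacle if the clone tests well. The evidence is limited to a few C57BL/6 and hybrid lines taken to about passage 60, so your own assays matter. Serum is the likely culprit, although the switch changes other ingredients too. Assay Rasgrf1 separately if you need it, as that imprint can still be lost.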